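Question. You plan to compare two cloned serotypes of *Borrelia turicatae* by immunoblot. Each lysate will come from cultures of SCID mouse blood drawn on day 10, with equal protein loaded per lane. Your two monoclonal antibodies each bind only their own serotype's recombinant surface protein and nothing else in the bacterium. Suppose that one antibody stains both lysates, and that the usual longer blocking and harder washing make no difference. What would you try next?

Model answer. Cross-reactivity is the obvious suspect, but the stated specificity of the antibodies excludes it.

The lysates, however, are named for what went into the mice, many generations before anything came out. When cells can change a heritable trait spontaneously, removing selection spares the original type without stopping the change. New types can accumulate beside it.

Here the trait is the expressed surface protein, and the missing selection is antibody. If one population has partly switched to the other serotype, the antibody is reporting correctly. The serotypes would look more alike than they are, and a good reagent might be discarded.

That argument cannot say whether variants will be common enough to see. In the related *B. hermsii*, limited evidence says to expect detectable mixtures in most day-10 cultures from SCID mice, more than switching rates suggest, for unknown reasons. In *B. turicatae* this is a suspicion to test.

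I would amplify the expression locus from each culture separately and run undigested and digested products beside those of its inoculum. Extra bands after complete digestion, or overlapping sequencing peaks, would point to a mixture. I would then type serial samples and remake the lysates from the earliest workable harvest, with minimal outgrowth. Day 3 is a sensible first trial, although the evidence for undetectable switching then comes from *B. hermsii* in immunocompetent mice, so each new culture must also be typed.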